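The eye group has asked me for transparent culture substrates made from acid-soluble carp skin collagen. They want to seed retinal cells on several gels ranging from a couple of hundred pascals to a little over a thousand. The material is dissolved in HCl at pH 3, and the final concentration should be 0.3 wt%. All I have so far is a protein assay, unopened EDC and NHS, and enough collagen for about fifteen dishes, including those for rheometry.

With so little material, I need a good first guess. The nearest recipe I know is for tilapia collagen crosslinked directly from acid solution. Its key feature is an NHS:EDC molar ratio of 0.1, since the conventional 0.5–1 spoils the linear response to dose. About 22–100 mM EDC then spans roughly 150–1,500 Pa, with a plateau beyond. Even 10 mM is too weak for a stable gel, so doubling upward from a few millimolar would probably squander dishes.

I have no evidence that carp gives the same numbers. I'll therefore spend six dishes on duplicates at 22, 50 and 100 mM EDC, each with one tenth as much NHS, identical NaCl and no neutralizing buffer. I'll mix everything ice-cold, spin briefly, pour 2 mL per 35 mm dish and allow overnight setting at 25 °C. Six PBS washes of 40 minutes follow, then rheometry at 37 °C after 24 hours.

If the gels are clear and stable, I'll interpolate between adjacent doses. If the softest thins, I'll raise my lowest dose.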